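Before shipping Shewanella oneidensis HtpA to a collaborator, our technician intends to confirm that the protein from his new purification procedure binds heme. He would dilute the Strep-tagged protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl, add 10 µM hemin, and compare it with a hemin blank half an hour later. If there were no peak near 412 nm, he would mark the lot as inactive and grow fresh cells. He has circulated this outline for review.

This outline would reject a perfectly good lot. In buffer lacking reductant, HtpA takes longer than four hours to produce its heme-binding peak, so seeing nothing at half an hour is expected. With 5 mM dithiothreitol (DTT), the peak arrives sooner and becomes larger. He should not just add DTT and keep his single reading, since it is uncertain how much of the lag survives. I suggest the following revision.

He can keep his buffer and concentrations, but should prepare two matched mixtures, one containing 5 mM freshly made DTT. The hemin should be dissolved in DMSO just before use. Each mixture needs a hemin-only and a protein-only control with the same additives, making six tubes in all. They must be started together, because hemin's own spectrum can change on standing or with DTT.

The tubes should sit at 20 °C, protected from light. He should scan them from 300 to 600 nm right after mixing, at 30 minutes, and then at each hour for six hours. At every time point, he first corrects each spectrum for buffer and then calculates mixture minus hemin-only minus protein-only. Any feature that the hemin control reproduces is not evidence of binding.

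For working HtpA, he should expect a late peak without DTT and an earlier, taller one with it. He should follow whichever is clearer until it flattens, continuing past six hours if it is still climbing. He should also put a protein that does not bind heme through the same treatment and confirm that it gives no peak.

If neither mixture responds, he should check that the HtpA is folded and then try sodium dithionite in the absence of oxygen, with corresponding controls. If that too is negative, he should record that no binding was detected in those conditions and hold the shipment. If he obtains a stable, protein-specific peak, he should ship the lot with a note of the incubation time and DTT concentration.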